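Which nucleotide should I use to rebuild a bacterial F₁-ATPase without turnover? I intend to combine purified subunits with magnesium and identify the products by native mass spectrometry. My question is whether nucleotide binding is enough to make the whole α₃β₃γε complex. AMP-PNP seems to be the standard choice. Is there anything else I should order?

Order ADP, ATPγS and ATP too. With Acetobacterium woodii F₁, all three give complete rings in native spectra, whereas AMP-PNP gives at most α₂β₂γε. Nobody knows why. Used by itself, it would persuade you that this enzyme needs hydrolysis to assemble, which is wrong. Findings vary between labs, and other species may behave differently, so test yours.

Run each nucleotide alongside wild type with ATP and a sample without nucleotide. Use the same gentle settings throughout, and keep each sample's nucleotide and magnesium in its measurement buffer. Calculate masses for γε carrying one, two or three αβ pairs, allowing for tags, charge states and lost ε. Then identify the biggest species in each spectrum. Seeing dimers isn't enough.

If ATP gives no rings, sort out your preparation or settings first. If only a test sample lacks them, try size exclusion before claiming a block, using a column that preserves control rings and resolves them from two-pair complexes. For your ATP-free preparation, go with ADP or ATPγS and verify all three pairs.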